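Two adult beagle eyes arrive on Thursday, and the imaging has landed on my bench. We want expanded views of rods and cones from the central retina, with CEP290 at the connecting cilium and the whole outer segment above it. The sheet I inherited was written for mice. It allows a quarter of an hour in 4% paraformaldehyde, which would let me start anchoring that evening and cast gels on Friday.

What stands out is that we need whole outer segments from a dog. With so little fixation, I should expect them to rupture and balloon, probably because the discs are poorly secured. Their cilia would still look convincing, so I could easily approve a bad preparation from the tubulin channel.

The calendar has to move. On Thursday I will remove cornea, lens and vitreous, immerse the cups in 4% paraformaldehyde for 3 hours, and transfer them to 2% for 24 hours. Friday is for taking 5 mm punches, lifting off the neural retina and starting overnight anchoring. Gelation follows, with the full 90-minute denaturation in SDS at 95°C.

Will the extra day cost me resolution? It should not, as the tissue still enlarges about four times and CEP290 stays outside the axoneme. I will confirm the enlargement from gel diameters before and after swelling.

This timing rests on limited visual evidence, so I am saving a piece for unexpanded sections. Rhodopsin and cone arrestin in both preparations will show whether the shapes held.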